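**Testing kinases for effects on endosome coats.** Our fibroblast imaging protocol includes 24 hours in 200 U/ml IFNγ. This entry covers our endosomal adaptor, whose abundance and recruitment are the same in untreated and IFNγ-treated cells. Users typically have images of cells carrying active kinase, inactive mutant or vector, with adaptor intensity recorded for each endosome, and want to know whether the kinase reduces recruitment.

A high cytokine dose can hide inhibition when it drives production or recruitment of the target, and such cases need testing near the induction threshold. This adaptor's abundance and recruitment do not depend on IFNγ, so a dose series would add nothing. Use the standard protocol.

1. Keep the usual dose in all three groups, so that they differ only in the construct.
2. Confirm similar adaptor expression, because lower expression could mimic reduced recruitment.
3. Identify endosomes with a separate marker, starting with 20–40 per condition per experiment. Selecting on the adaptor would exclude the faintest ones.
4. Use background-subtracted intensities taken at one unsaturated exposure, since these preserve partial losses that positive counts can miss.
5. Calculate 1 − (mean active intensity / mean control intensity) within each experiment. Estimate the confidence interval across experiments, because endosomes from one culture are not independent replicates.
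6. Take the result at face value. A reduction confined to active kinase supports inhibition, while a narrow interval around zero argues against an appreciable effect in these cells.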